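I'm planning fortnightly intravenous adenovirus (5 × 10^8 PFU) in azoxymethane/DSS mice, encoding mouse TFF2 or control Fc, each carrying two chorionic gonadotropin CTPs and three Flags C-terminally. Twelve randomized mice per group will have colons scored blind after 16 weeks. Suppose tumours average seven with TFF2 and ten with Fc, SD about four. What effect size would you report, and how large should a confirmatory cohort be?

Your difference of three tumours with an SD of four has a standard error of about 1.6, so the pilot would leave the true effect quite uncertain. Before sizing a cohort on it, I'd consider two things about the treatment.

The tags add substantial mass to a small, disulfide-rich protein and could reduce its activity. However, CTP is a flexible, glycosylated extension generally tolerated by secreted proteins, and it lies outside the trefoil domains. Hiding an effect would take a loss of potency large enough to outweigh the longer circulation time, which seems unlikely. Any partial loss is also already included in your estimate if you confirm with the same construct.

Vector immunity is more likely to matter. Neutralizing antibodies should appear by the second injection, so later doses will probably add little expression. That leaves the randomized comparison valid, but you shouldn't describe it as 16 weeks of sustained TFF2 without measuring the fusion protein in plasma. Changing the delivery method could also change the effect you are powering for.

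I would report three fewer tumours per mouse, a 30% reduction, with a 95% confidence interval from about 6.4 fewer to 0.4 more. Cohen's d is 0.75 (Hedges' g is 0.72) and two-sided p is about 0.08, which is promising but inconclusive. Confirming a true difference of three at two-sided 5% significance takes about 29 mice per group for 80% power, or 39 for 90%. I'd enrol about 44 per group to allow for roughly 10% losses during DSS, and analyse the counts by negative binomial regression. If a reduction of only two tumours would still matter to you, plan on 64 evaluable mice per group for 80% power.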